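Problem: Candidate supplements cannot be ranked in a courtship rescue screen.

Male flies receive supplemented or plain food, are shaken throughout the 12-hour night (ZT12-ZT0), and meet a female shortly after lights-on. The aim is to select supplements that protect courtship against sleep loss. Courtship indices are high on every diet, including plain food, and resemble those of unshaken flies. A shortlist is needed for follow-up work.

Extend shaking to 16 hours and establish a deficit on plain food before ranking anything. The ordinary overnight schedule leaves courtship close to normal, giving a supplement almost nothing to rescue. Moving those 12 hours to ZT16-ZT4 produces a reduction, but 16 hours gives a stronger one.

Pilot three groups of about 24 males. Leave one undisturbed, shake one during ZT12-ZT4 for 15 seconds each minute, and shake one during ZT20-ZT4 for 30 seconds each minute. The shaken groups share a finish time and a total of four hours of motion. Begin ten-minute assays 30 minutes after stopping.

Proceed if the long window depresses courtship much more than the short one. If both are equally poor, the screen may select for tolerance of mechanical stress, so reduce the intensity and repeat. Confirm that the 16-hour males still walk and that a parallel group shows rebound sleep.

Then rescreen with shaken and unshaken males on every diet. Rank supplements by how much they narrow that gap relative to plain food.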